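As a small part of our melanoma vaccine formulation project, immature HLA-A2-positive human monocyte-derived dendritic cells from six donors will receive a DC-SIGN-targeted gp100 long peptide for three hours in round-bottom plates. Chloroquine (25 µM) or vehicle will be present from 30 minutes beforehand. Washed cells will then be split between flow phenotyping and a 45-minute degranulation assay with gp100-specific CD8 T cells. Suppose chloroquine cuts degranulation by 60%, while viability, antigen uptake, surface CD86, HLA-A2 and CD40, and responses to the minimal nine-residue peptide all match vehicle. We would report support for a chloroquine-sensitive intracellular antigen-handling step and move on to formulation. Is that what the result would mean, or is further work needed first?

Chloroquine inhibition is informative when the antigen needs handling inside the cell, and when the drug leaves both the presenting cell and the responding T cell otherwise competent. Your long peptide, directed to an endocytic receptor, suits that logic, so what matters is whether something else could produce a 60% fall.

The obvious candidates are sick dendritic cells, reduced antigen capture, or a shift in maturation or class I display. Matching viability, uptake, CD86, CD40 and HLA-A2 argues against each, and splitting the same washed cells ties the phenotype to the population the T cells actually meet. Chloroquine does accumulate in acidic compartments and could leak out after washing, which matters for a readout involving lytic granules. However, that carryover should also depress the response to the nine-residue peptide, and it does not. A strong minimal-peptide stimulus could conceal a subtle defect, but with washed cells and unchanged surface markers, that is a poor explanation for so large a loss.

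Long peptides can also be trimmed outside cells or contain short fragments that load directly. Either would tend to add a chloroquine-insensitive background, so neither readily explains the decrease. Recovery after washout would likewise shrink the effect, and the 45-minute assay leaves little time for it. Round-bottom wells affect both arms equally, and each of your six donors supplies its own vehicle comparison.

The experiment would not distinguish proteolysis from trafficking or loading, nor identify the compartment involved. Your wording claims none of those things, however, and the formulation work does not depend on separating them.

Yes, that result would support a chloroquine-sensitive intracellular antigen-handling step, and I am confident the controls are adequate for a claim of that size. Report it as worded and move on to formulation without further experiments.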